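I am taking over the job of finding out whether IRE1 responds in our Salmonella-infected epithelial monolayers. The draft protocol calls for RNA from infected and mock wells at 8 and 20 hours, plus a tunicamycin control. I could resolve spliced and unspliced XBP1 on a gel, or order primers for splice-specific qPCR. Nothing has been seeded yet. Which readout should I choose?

Spliced XBP1 appears after IRE1 cuts the transcript and RTCB joins the ends. The gel and the qPCR both detect that finished product, so they share a blind spot. In Salmonella-infected epithelial cells, the product can stay at baseline even as IRE1 is phosphorylated and signals to JNK. Not every lab gets the same result, which means I need to look in our own monolayers.

What my protocol lacks, then, is protein, especially early protein. I need lysates and RNA at 1, 4, 8 and 20 hours, with matched mocks, from three independent infections. I'll score phospho-IRE1 over total IRE1 separately from splicing and keep tunicamycin as the control for both.

If the two rise together, splicing will serve under our conditions. If neither moves and the controls work, I can report no detectable activation. If phosphorylation rises alone, I'll knock down IRE1 to verify the band and test phospho-JNK before claiming any signalling.

I'll choose qPCR for easier quantification and add the blots, starting at 1 hour.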